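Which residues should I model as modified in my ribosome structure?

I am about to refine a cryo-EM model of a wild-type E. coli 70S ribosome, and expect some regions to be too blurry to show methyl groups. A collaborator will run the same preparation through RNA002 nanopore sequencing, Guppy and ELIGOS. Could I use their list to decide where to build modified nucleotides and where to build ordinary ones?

Your collaborator's pipeline is known to overlook real modifications in a wild-type E. coli strain. It reports m6A2030 but omits m6A1618, all three m5Cs and m4Cm1402, so copying its list could strip five genuine modifications from your model. Other groups' results are mixed, so check which known sites your own preparation yields. A blank suggests loss only where wild-type replicates, cut to matching depth of at least 20 reads, are each called with no neighbour responsible. Your sample is itself wild type, so keep the established modifications, and note which rest on earlier literature.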